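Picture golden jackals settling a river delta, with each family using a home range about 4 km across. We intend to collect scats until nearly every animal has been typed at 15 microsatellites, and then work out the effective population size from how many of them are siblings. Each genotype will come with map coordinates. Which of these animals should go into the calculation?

Oversampled families pull the estimate down, so we remove close relatives found near each other. You might expect a wider sweep to raise it further. Yet in densely sampled wolves typed at few markers, widening the removal distance from 10 to 25 km lowers it by roughly 40%, while pruning within about one home range comes close to the demographic value. Assume distance could matter for jackals too, and scale it to their ranges. Drop one member of each first-degree pair sampled within 4 km, and keep the relatives found farther apart.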